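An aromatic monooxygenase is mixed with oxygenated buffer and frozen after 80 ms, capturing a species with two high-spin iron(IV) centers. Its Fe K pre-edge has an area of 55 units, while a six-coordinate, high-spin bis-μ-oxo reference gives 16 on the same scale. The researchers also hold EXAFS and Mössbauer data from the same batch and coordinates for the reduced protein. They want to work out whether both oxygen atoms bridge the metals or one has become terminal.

A quick verdict of "terminal oxo" would mistake evidence of distortion for evidence of topology. The origin of the signal shows why.

The pre-edge arises from 1s→3d transitions, which are dipole-forbidden and weak at a centrosymmetric iron. Short, covalent bonds arranged unevenly mix in 4p character and add dipole intensity. Nothing in this mechanism requires the oxygen to be terminal. If both bridges move toward one iron, a closed core's calculated area can rise about fourfold and overlap that of open cores, at unchanged spin and coordination number. This estimate has only one computed model behind it, so recalculate it, and the ranges below, for your site.

Since different geometries give the same area, first build all three kinds within the protein: symmetric closed, distorted closed, and open. Vary terminal protonation and hydrogen bonding, which also alter the mixing.

Second, use the fact that two bridges hold the metals close even when they are uneven. Closed cores should have Fe–Fe distances of roughly 2.8–3.0 Å, and open cores 3.2 Å or more. Compare each candidate with the EXAFS distance.

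Third, note that bridges drawn toward one iron are drawn away from the other. The two nuclei then experience different electron densities, and their isomer shifts can separate by well over half a millimeter per second, against a few tenths at most for open cores. Simulate each Mössbauer spectrum with both calculated shifts, reliable to about 0.1 mm/s, and the experimental quadrupole splitting, because calculated splittings are poorer. A single narrow doublet opposes the distorted closed core. Two doublets can come from either topology.

Fourth, return to the pre-edge. From oscillator strengths f and energies E, calculate the shape, the mean energy Σ(fE)/Σf, and the area kΣf. Fit k and the energy shift to identically treated known complexes, and allow at least 10% error in area.

Accept only a candidate that fits everything together, with distance and iron equivalence separating the intense alternatives.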